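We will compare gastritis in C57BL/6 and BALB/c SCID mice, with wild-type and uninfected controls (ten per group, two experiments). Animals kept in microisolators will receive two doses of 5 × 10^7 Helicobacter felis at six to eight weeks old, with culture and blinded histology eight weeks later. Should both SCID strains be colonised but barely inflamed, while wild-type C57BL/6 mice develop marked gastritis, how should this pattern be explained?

On reaching the stomach, H. felis swims into the mucus and gastric glands, where it persists with little tissue invasion. The epithelium and resident innate cells sense it in every infected group. In a wild-type C57BL/6 mouse, antigen presentation then primes CD4 T cells, which enter the mucosa over the following weeks, release interferon gamma and recruit further inflammatory cells. In a SCID mouse, the bacterium meets the same initial defences, but the lymphocytes that amplify and sustain the response never arrive.

One concern is that SCID mice can become leaky, acquiring a few functional B and T cell clones with age. These animals will be only 14 to 16 weeks old at assessment and housed in microisolators, so substantial leakiness is unlikely. More decisively, it would tend to add inflammation. It could complicate an inflamed SCID stomach, but cannot explain a quiet one.

Another possibility is that the SCID stomachs carry too few bacteria to provoke a response. Positive cultures at eight weeks show that the organism is still alive there when the tissue is scored, and the load would have to be far lower than in wild-type mice to explain the difference. Losing adaptive immunity generally leaves Helicobacter loads similar or higher, so this is also unlikely.

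The pattern is best explained by gastritis that depends on the host's adaptive immune response, with colonisation and innate recognition alone insufficient to produce marked disease by eight weeks. The comparison between wild-type and SCID C57BL/6 mice carries the argument, because it holds the background constant. The BALB/c SCID result is consistent but adds less, since wild-type BALB/c mice usually develop only mild gastritis at this stage. Th1-type CD4 cells are the likeliest drivers, although SCID removes both B and T cells, so assigning that role directly would take a T cell transfer.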